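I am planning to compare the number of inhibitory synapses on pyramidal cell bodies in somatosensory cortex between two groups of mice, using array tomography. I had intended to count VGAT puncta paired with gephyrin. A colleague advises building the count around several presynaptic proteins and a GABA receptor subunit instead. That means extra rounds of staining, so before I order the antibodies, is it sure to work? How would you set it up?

Yes, it will let you count synapses that your original plan would discard. On these somata, roughly a fifth to a third of inhibitory synapses lack detectable gephyrin, including some made by parvalbumin (PV) cells. It will not give you every synapse, because those without detectable receptor label still escape, and the rule's support comes from practical use and not from a side-by-side test.

Here is how I would proceed.

1. Cut serial 70 nm sections and label GAD, VGAT, synapsin, GABA-A receptor α1, PV and gephyrin.

2. Accept a synapse when the first three markers coincide on at least two consecutive sections and α1 lies adjacent on at least one. Keep gephyrin out of this decision, which is the step that matters most. Do not settle for contact alone, since a bouton touching one soma may synapse on a neighbour.

3. Record PV and gephyrin as properties of each accepted synapse.

4. Measure the shortfall in your own material, because results are not the same from lab to lab. Take about three mice from each group. With gephyrin hidden, pick about 100 PV/VGAT contacts per mouse that have α1 facing the soma. Then score gephyrin in every plane by your usual method.

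5. Confirm on nearby dendrites that the stain worked, and shift the channels against each other to estimate overlap by chance.

6. Examine the negatives at high resolution. Electron microscopy is the laborious option, and calls for synaptic ultrastructure plus GABA label on at least two consecutive sections. Confirmed negatives show that gephyrin undercounts, though they do not tell you why.

If nearly every contact is positive in both groups, well above chance, you can keep gephyrin for PV counts. If the negatives prove to be synapses, compare your groups on the receptor-based count. Order the antibodies.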